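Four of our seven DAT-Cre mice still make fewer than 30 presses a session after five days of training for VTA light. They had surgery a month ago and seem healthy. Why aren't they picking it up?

Most likely too little light is reaching opsin-expressing neurons, through fiber misplacement or weak expression. Three learners suggest the protocol works, and a month is normally long enough. I'd do the easy checks first:

- See whether the four share a box, cable or virus aliquot, and confirm their genotypes.
- Clean the ferrules and measure output. For ChR2, aim for 10 to 15 mW at the implant tip, with one second trains of 5 ms pulses at 20 Hz.
- Run a 20 minute real-time place preference test. Mice that prefer the light probably just need shaping, so bait the lever for a couple of FR1 sessions.

If they show no preference even at 20 mW, check expression and fiber tracks against TH staining, and correct your coordinates before the next surgeries.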